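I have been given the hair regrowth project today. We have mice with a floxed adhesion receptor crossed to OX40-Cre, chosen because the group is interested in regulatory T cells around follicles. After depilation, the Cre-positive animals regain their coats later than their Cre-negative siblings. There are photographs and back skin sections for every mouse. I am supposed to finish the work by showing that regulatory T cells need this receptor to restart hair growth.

My difficulty is that this driver also recombines extensively in healthy follicles and epidermis. The follicle itself may lack the receptor, and sibling controls cannot distinguish that from a T cell defect. I will measure deletion in sorted keratinocytes, since alleles differ. Unless it is absent, I need irradiated, congenically marked, Cre-negative hosts given Cre-positive marrow, either flox/flox or wild-type at the target. After eight to twelve weeks I will confirm chimerism and depilate. A delay that follows the donor would justify purified T cell transfers to identify the responsible subset.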